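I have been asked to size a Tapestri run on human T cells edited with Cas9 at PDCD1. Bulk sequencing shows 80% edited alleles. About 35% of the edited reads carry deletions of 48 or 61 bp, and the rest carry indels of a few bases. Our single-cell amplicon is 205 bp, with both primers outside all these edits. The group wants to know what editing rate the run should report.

My first thought is 80%, since the primer sites survive. But droplet assays can undercount deletions longer than about 40 bp in short amplicons even when both primers can bind. The shortened products may be recovered too weakly to pass the per-cell filters.

Subtracting our deletions from 205 leaves 157 and 144 bp. Both are below the rough warning line of 170 bp, and nobody has validated this amplicon, so I should count only on the small indels.

With edited fraction E and long-deletion share L, that is E × (1 − L) = 0.80 × 0.65 = 52%, if missed alleles are scored as unedited. If they are excluded, I divide by 1 − E × L and get 72%. I will size the run on 52% and label it as expected detection, since the cells are no less edited.

The evidence for this loss is thin, so I will pilot both assays on one batch and compare allele-level rates and indel-length histograms. If both deletions come through at their bulk frequencies, I will drop the discount.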